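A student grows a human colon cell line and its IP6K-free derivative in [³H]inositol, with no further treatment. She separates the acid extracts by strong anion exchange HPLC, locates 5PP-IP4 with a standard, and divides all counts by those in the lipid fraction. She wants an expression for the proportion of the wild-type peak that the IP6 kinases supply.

Counts at this position comprise an IP6K-dependent part, P, which can dominate in untreated cells, and an unidentified co-eluting part, U. Wild type therefore gives P + U, while the knockout gives U. Their ratio is R = U/(P + U), so the desired proportion is P/(P + U) = 1 − R.

This requires U to stay constant, and any rise understates the proportion. She must therefore integrate the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak separately, since it increases in knockouts. With evidence limited to one line, she should measure R herself.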